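A worm biologist seeing a fainter protein band in a mutant would assume that it contains less protein. However, the spin that clears debris also removes membranes. If more of the protein sits on membranes in the mutant, more goes out with the pellet, although the total is undiminished.

A food chemist can be similarly misled when capturing fluorinated pollutants from milk on amine-coated magnetic particles. An acetone rinse intended for fat also removes the pollutants, probably because their attachment is partly hydrophobic. In each case, the missing target is in a fraction that nobody measures.

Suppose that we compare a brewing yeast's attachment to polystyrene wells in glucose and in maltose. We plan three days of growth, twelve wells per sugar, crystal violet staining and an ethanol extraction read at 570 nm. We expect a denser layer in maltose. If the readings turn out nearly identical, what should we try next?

This assay also splits its target in two and reads one part. If the split changes with the condition, a difference can vanish.

| Case | Measured | Ignored |
|---|---|---|
| Worms | Cleared extract | Pellet |
| Milk | Final eluate | Acetone rinse |
| Yeast | Ethanol | Dye still in the well |

A denser maltose layer might retain more dye, making the sugar seem irrelevant. This is unproven for yeast. Unlike the chemist, we would seek the missing material on the solid.

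Ethanol is known to extract unequally from differently treated bacterial biofilms, so test that before changing the growth conditions. Keep the drained plate, add a matching volume of 10% acetic acid to every well, and wait an hour. Read at 570 nm against acid. If retention hid an increase, the maltose wells should release more dye this time.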